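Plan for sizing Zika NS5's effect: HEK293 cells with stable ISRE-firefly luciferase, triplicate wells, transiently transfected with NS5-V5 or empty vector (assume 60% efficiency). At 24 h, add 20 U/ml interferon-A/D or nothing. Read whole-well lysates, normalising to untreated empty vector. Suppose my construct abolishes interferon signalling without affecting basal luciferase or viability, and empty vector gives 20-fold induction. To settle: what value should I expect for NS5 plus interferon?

If NS5 abolishes signalling, it is tempting to expect the interferon-treated wells to fall back to 1. That would require every cell carrying the reporter to carry NS5 as well. Here the reporter is stable and present in all the cells, whereas NS5 reaches only 60% of them. The other 40% still respond to the added interferon, and NS5 cannot help there, because it acts inside the cell that makes it, chiefly by promoting STAT2 degradation. A whole-well lysate adds the two populations together.

Taking untreated empty vector as 1, the transfected cells stay at baseline and contribute 0.6 × 1 = 0.6. The untransfected cells are induced 20-fold and contribute 0.4 × 20 = 8.0. The total is 8.6, assuming that both populations have similar reporter output per cell.

That is 43% of the empty-vector signal with interferon. After subtracting baseline, the inhibition is (20 − 8.6)/(20 − 1) = 60%, exactly the transfection efficiency. A complete block will therefore look like a partial one, and the result will be sensitive to how well the transfection goes: 50% efficiency would give 10.5, and 70% would give 6.7. Triplicates will tighten the estimate without removing this floor.

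To size the effect in cells that actually express NS5, I should measure the V5-positive fraction in parallel wells and correct for it. Better still, I could sort or select the transfected cells, or co-transfect an ISRE reporter with NS5 into parental HEK293 cells, so that the signal comes mostly from cells that received both plasmids.

With the plan as written, I should expect NS5 plus interferon to read about 8.6 times the untreated empty-vector control, even though the block in each expressing cell is complete.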